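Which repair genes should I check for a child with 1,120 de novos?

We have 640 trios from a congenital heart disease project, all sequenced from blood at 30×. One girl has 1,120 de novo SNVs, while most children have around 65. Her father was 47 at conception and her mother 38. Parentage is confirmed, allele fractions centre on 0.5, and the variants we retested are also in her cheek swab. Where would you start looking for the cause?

Best answer: Start with where those variants sit. At around a thousand calls, my first suspect is a deletion in a clone that dominates one parent's blood. It removes one haplotype from that parent's reads, so variants your proband inherited on it look new. They would be at 0.5, appear in her cheek and phase to one parent, and parental depth could still pass. Your checks cannot exclude this.

1. Fit an identity-link negative binomial regression: expected count = b0 + b1 × paternal age + b2 × maternal age. Test studentized residuals against a t distribution with N − 3 degrees of freedom (637 for you) at P < 0.05/640.
2. Plot every outlier's calls along the chromosomes. This matters most, because true hypermutation is scattered across the genome, while this artifact piles up in one region.
3. Under any pile, compare each parent's ratio of heterozygous to homozygous genotypes with your other samples. Look for lost heterozygosity and stray alternate reads in the same parent, including at rejected calls. Low depth suggests deletion, but copy-neutral loss should do the same damage.
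4. If unsure, test a non-blood tissue from that parent, where the variants should be heterozygous. Many should also be known polymorphisms, unless you filtered those out.
5. Mask the region and recount. If the rest fits ages 47 and 38, you have no evidence of a raised germline rate.
6. Drop artifactual and poor-quality trios and refit, since a huge count can conceal real outliers.

Known cases are too few to give a count cutoff, so let the plot decide. If a scattered excess survives, compare its phasing with the normal 77% paternal share. A significant excess from one parent justifies examining signatures, preconception chemotherapy and biallelic repair defects. Balanced phasing with extra allele fractions below 0.4 suggests postzygotic mutation.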